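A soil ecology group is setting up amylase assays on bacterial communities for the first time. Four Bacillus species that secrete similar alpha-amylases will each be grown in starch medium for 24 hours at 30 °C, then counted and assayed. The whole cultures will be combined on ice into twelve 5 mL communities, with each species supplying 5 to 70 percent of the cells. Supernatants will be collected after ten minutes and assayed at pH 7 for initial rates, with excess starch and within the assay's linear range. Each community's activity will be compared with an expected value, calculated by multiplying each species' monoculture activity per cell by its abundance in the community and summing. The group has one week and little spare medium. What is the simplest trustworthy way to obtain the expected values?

What does the expected value require? I need each species' activity per cell and the number of its cells added to each community. The obvious source is the four cultures already being counted and assayed, provided their activity carries over into the mixtures.

Could activity per cell change on mixing? It could if the species grew together, but ten minutes on ice allows negligible growth or secretion. Because whole cultures are combined, each brings along the enzyme it has already made.

Could chains or spores spoil the counts? They could distort the per-cell figures, but I would divide by a culture's cell density to get activity per cell, then multiply by that same density to get cells added. The error cancels in the expected activity, leaving only the culture's activity per millilitre and the volume used.

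Might the enzymes fail to add up? Similar alpha-amylases attack the same bonds, and initial rates with excess starch leave little room for competition, synergy or product inhibition. All are assayed at pH 7 within the linear range. Sugars carried over from the medium shift the starting signal rather than the slope.

Could one species' proteases destroy another's amylase? Bacillus species do secrete proteases, but brief cold contact and an initial-rate assay give them little opportunity, and each amylase has already persisted in its own culture fluid. I see no reason there to spend medium on extra cultures.

What would I do, then? I would use the planned calculation, taking the monoculture values from the same four cultures that supply the mixtures. For each community, I would multiply each monoculture supernatant's activity per millilitre by the millilitres of that culture added, sum the four products and divide by 5 mL. This is the per-cell calculation with the counts cancelled, and it needs no additional medium.

What do I expect? I am quite confident that all twelve communities will match their expected values within pipetting and assay error, since they are mixtures of enzymes made before the species ever met.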